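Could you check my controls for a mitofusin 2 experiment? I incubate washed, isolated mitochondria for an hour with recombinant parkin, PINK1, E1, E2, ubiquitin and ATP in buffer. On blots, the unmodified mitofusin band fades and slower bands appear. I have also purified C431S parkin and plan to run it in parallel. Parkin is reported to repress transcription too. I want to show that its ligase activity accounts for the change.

Your reaction contains no nuclei and makes no new mitofusin. In living cells, a cysteine mutant can mislead because it may lose gene repression along with catalysis, which is the reason to move intact parkin out of the nucleus instead. Here there is no mitofusin transcription to repress, so C431S is the right control.

Run equal amounts of wild type and mutant on the same mitochondrial preparation, alongside a reaction without parkin. If only wild type depletes the band and produces the ladder, attribute the change to ligase activity.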